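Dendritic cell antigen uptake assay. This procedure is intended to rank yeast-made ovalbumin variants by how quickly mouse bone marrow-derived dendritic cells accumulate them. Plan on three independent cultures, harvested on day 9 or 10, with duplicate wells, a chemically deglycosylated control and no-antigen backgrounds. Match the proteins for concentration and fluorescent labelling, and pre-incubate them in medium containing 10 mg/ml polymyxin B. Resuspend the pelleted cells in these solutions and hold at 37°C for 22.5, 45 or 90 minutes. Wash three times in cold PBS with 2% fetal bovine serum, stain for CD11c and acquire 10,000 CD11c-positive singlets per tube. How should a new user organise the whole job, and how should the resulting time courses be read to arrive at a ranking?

Correct the polymyxin B concentration before starting, because 10 mg/ml will not give a trustworthy ranking. The usual dose for neutralising endotoxin is about 10 µg/ml, so this is probably a unit error. Use that lower dose throughout and confirm viability against cells without polymyxin.

Start the three cultures on separate days, and prepare matched proteins before each harvest. Stagger additions so that all incubations finish together, stop with cold buffer, and keep cells cold through staining. Include a viability dye and an on-ice binding control, and gate on live CD11c-positive singlets.

Subtract the no-antigen background from each median fluorescence, average the duplicates and plot against time. Rank variants by slope over the approximately linear interval within each culture, then check that the order holds across all three. Treat variants whose order changes as unresolved. Uptake above the deglycosylated control estimates the glycan contribution.

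The dose matters because the cells are resuspended directly in the pre-incubation mixture, with no dilution. At 10 mg/ml, they would spend up to 90 minutes in roughly 7 mM of a cationic, detergent-like peptide. Membrane damage and disturbed endocytosis are likely, and leaky cells can take up labelled protein regardless of its glycans. Giving every variant the same treatment does not rescue the comparison, since the process being ranked is itself compromised. Slopes are preferable to endpoints because late signals also reflect saturation and degradation.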